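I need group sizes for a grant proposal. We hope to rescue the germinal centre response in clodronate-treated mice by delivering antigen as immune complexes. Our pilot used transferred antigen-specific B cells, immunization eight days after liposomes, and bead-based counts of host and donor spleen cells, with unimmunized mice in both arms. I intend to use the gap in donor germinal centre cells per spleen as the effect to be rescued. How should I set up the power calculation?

Establish how much of that gap is specific before powering on it. Clodronate may leave far fewer B cells overall, which better antigen delivery need not repair. If responders follow a halved pool, a twofold defect looks fourfold, and your study could be much too small.

1. Compare total B cells between pilot arms. This loss is thinly documented and inconsistent across labs, so verify it. If present, list it as a separate outcome.

2. With a reduced pool, convert each mouse's donor germinal centre count to a percentage of its total B cells, or host B cells if donors are plentiful.

3. Adopt that endpoint if unimmunized arms have comparable donor frequencies. Keep counts if they have comparable donor numbers. Otherwise, scale counts to each arm's mean unimmunized donor number.

4. From the logged endpoint, estimate the within-group standard deviation s and the rescue d you expect. Allow roughly 16 × s² ÷ d² mice per group for 80% power at two-sided 5% significance.

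If valid normalization erases the gap, the pilot shows no specific germinal centre defect to rescue.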